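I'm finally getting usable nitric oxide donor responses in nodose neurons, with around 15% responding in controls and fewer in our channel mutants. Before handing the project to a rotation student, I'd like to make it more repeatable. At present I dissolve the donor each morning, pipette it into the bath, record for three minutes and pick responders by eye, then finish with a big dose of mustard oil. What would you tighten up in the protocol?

I'd tighten donor handling first, since a solution made each morning can deliver quite different doses by afternoon. For a NONOate, keep a concentrated stock in 10 mM NaOH on ice and dilute it at a fixed interval before each application. DEA NONOate has a half-life of about two minutes at 37°C and 16 at room temperature, so fix temperature and pH too. For SNAP, use single-use frozen DMSO aliquots protected from light.

Replace pipetting with short-line perfusion if possible, or standardize the volume and position. Record a minute of baseline, vehicle, five minutes of donor to catch slow responders, and washout. Include spent donor on separate coverslips to check for breakdown product effects.

Score amplitude and onset by script, blind to genotype. A reasonable starting threshold is 20% above baseline for ten seconds, checked against vehicle recordings and then locked. Finish with 50 mM KCl to define viable neurons, and treat mice as the replicates.

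Keep the big mustard oil dose, but add a submaximal one, around 10 µM, on sister coverslips. Saturating doses can hide reduced TRPA1 sensitivity, which matters especially if your mutants include TRPV1 knockouts. In DRG neurons, that deletion can also remove slow, TRPA1-mediated SNAP responses. This varies between agonists and labs and may not hold in nodose, so check by comparing knockouts with wildtypes given 1 µM BCTC to block TRPV1 acutely.

Before handing over, run a donor concentration series to see whether 15% sits on the steep part of the curve. Then have the student reproduce your control rate in two preparations, imaged at your usual culture age.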